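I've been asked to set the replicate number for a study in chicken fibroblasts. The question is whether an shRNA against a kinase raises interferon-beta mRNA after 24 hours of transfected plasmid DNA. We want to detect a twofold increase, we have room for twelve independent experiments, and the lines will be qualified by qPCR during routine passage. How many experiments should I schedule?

Any power calculation assumes that the groups really differ in the intended way during the test. Here that will be established only before a treatment is applied. If a treatment wears away the imposed difference, the expected effect shrinks, and adding repeats can simply tighten the error bars around nothing.

So I could spend all twelve experiments on cells whose kinase returns after the DNA goes in, then confidently and wrongly report that it doesn't limit interferon.

I have a reason to check. Transfected poly(dA:dT) can undo shRNA silencing of a transcript, partly or entirely, inside 24 hours. Its level in control cells needn't move, so looking at those alone wouldn't warn me. This rests on limited mRNA evidence from human cells, with the cause unknown, and I can't assume that chicken cells do the same.

I'll book three pilot experiments first, each with both lines, mock and DNA-treated. At harvest I'll measure kinase and interferon in the same RNA, and test whether the kinase ΔCq gap between lines narrows with DNA. If depletion holds, I'll size the main study from the pilot's variance and keep measuring the kinase at every harvest. If it rebounds, the remaining slots go to a knockout or acute inhibitor comparison.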